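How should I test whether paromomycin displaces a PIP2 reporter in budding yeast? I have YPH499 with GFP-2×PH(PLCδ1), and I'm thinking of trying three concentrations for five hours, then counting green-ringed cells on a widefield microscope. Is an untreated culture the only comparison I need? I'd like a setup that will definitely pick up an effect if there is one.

Include a strain whose PIP2 is partly depleted by myristoylated p110α, plus a kinase-dead partner. Normal cells can hide activity: with your reporter and background, they keep their rings after five hours in 5 mg/mL neomycin, while depleted cells show reduced labeling.

Start both strains in raffinose. At induction with 2% galactose, add vehicle, paromomycin, or neomycin at that dose. After five hours, count the ringed percentage with and without propidium iodide-stained cells. Compare against vehicle strain by strain, since p110α alone costs you some rings.

Will it definitely work? No. It works for neomycin under these conditions, but carrying it over to even a related drug is an extrapolation. Nor would success demonstrate sequestration, as the depleted cells could merely be more permeable or delicate.

If neither drug works, check induction and lysis. If just neomycin does, make sure paromomycin permits p110α expression, then report no detectable displacement. If paromomycin removes rings from live kinase-dead cells, use ordinary cells from then on. If it needs the active kinase, stick with that strain.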